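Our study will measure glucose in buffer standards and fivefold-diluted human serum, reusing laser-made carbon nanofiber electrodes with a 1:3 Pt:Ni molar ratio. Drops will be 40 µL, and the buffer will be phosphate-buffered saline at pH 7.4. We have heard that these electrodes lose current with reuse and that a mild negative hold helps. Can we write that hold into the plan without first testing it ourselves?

The usual approach relies on the negative pulse to ready the electrode for each reading, but oxidation current still declines from scan to scan, so later samples can read low. The hold is established for these electrodes and solutions, and we can adopt it without a preliminary trial.

Each unstirred measurement will consist of 20 s at −0.9 V versus Ag/AgCl, followed immediately by a sweep from 0 to +0.8 V and back, initially at 50 mV/s. The electrode will then spend 60 s at −0.2 V before the drop is exchanged. We choose that potential because it preserves reuse better than 0 or +0.2 V. New electrodes will first receive five cycles, each in fresh buffer.

The analysis will use R = |anodic current near +0.7 V / cathodic current near +0.5 V|, calibrated on the same electrode up to about 4 mM. We will include interferent controls and report raw currents, since R can conceal a fading signal. The hold goes into the protocol for every standard and sample.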